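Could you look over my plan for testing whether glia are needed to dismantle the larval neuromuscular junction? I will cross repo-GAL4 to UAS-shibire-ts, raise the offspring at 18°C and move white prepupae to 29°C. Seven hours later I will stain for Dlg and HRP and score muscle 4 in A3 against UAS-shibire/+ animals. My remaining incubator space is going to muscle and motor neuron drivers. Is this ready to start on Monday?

Comparing against UAS-shibire/+ alone is common, but it credits shibire with whatever the driver does. Under your conditions, repo-GAL4 by itself can leave half or more of junctions undismantled while UAS-only animals look nearly normal.

Postpone another tissue and add repo-GAL4 × your background strain on Monday. Shift all three genotypes together, then subtract the higher control's arrest proportion from the experimental proportion, separately for Dlg and HRP. Evidence for this baseline is limited, so measure your own. If it is high, backcross or change drivers before claiming a glial requirement.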